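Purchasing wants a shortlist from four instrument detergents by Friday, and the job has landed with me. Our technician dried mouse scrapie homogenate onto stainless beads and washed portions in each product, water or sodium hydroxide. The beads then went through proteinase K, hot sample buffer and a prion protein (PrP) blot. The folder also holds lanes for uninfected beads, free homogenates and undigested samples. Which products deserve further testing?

My shortlist depends on what I count as residue. I would normally box the 19–30 kDa core and disregard anything that had not moved down. But these samples were digested before elution, and PrP on steel can survive as fainter bands still at 25–35 kDa. My usual reading could reward a detergent that leaves prions behind.

First I will check that both kinds of beads gave convincing signal without protease. Next, digestion must have emptied the uninfected bead and homogenate lanes and shifted the infected homogenate. If uninfected beads still show PrP, the enzyme needs titrating before I rank anything.

Once those checks pass, I will count surviving bands at either height as contamination, comparing equal bead loads against the water and hydroxide treatments. Products leaving the least go forward.

The unshifted pattern has only narrow, qualitative support, so the water-washed beads will tell me whether it occurs here. Even a blank lane earns a product only further testing, through a seeding assay and, for any claim about infectivity, a bioassay.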